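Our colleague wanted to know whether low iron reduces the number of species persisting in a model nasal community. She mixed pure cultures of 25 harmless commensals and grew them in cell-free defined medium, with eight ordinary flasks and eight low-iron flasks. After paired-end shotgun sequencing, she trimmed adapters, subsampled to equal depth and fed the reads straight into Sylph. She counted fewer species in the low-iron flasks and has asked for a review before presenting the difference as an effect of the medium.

The usual approach is to process reads once and compare species counts, and its flaw is that host removal can partly determine those counts. In host-rich samples such as nasal swabs, very-sensitive-local Bowtie2 with unpaired mates can reduce Sylph richness by roughly two-thirds while overall composition hardly shifts. It may discard bacterial reads, or remove human reads that caused false detections. Such samples call for profiling under both default and sensitive filters.

Here the community was assembled from pure cultures in cell-free medium, and the reads reached Sylph without any host alignment. There is no host material to generate false calls and no host filter to remove bacterial reads. Her single workflow is appropriate, and she can finish in the ordinary way.

1. Confirm that all 25 species are represented in the database, so that each could be detected if present.
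2. Check read quality and any blanks, and investigate species that were not in the inoculum as possible contaminants or misassignments.
3. Keep the sequencing depth, database and Sylph settings the same for every flask, since each affects detection.
4. Count the detected community members in each flask. Treat the flask as the replicate, giving eight observations per medium.
5. Subtract mean richness in ordinary medium from mean richness in low-iron medium. Give a confidence interval, and test the difference by permuting the medium labels among flasks.
6. Plot every flask's count and list the species that repeatedly go missing, so that readers can see how consistent the response is.
7. Describe those species as undetected at this depth, since a scarce population may still persist.

If the difference is clear relative to the variation among flasks, she can report that low iron reduced detectable richness in this community. She has no need to add a human read filter or compare filtering settings.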